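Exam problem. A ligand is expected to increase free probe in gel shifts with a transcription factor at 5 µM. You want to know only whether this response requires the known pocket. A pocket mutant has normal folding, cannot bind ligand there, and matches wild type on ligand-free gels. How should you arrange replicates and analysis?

Solution. A generally damaged mutant is the obvious concern, but its folding and baseline behaviour are normal.

Free probe does reflect several processes at once, much as total HIV protein in culture fluid overstates particles, probably by including soluble protein. A ligand can free probe by preventing precipitation with little affinity change, which misleads anyone claiming promoter release.

This question makes no such claim. Whether the ligand releases or solubilizes, a response acting through the pocket will disappear in the mutant, so separating the two cannot alter the answer.

Run both proteins with and without ligand on each gel, using at least three independent sets of reactions. Compare their gains in free probe, and report whether the response depends on the pocket.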